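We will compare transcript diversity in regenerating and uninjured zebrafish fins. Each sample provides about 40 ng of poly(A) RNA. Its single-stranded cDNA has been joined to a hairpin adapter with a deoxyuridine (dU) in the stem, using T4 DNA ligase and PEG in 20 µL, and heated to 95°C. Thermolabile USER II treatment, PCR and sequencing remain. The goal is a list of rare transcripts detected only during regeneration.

Calling a rare transcript absent requires complex libraries, so every ligation will be purified before digestion. Added to the heated mixture, USER II would open only about a tenth of the ligated hairpins. Closed hairpins amplify poorly, and the resulting dropouts could resemble biological differences. Cleanup should give roughly eight times more template, even allowing for column losses.

**Preparation.** We will bring each cooled ligation to 50 µL with water, purify it on an RNA Clean & Concentrator column and elute in 16 µL water. We will add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), incubate at 37°C for 15 minutes, purify again and titrate PCR cycles.

**Quality control.** A defined-length cDNA mimic will undergo the same ligation, heating and cleanup. Equal amounts, with and without enzyme, will be run on a denaturing gel. From the intact ligated band, cleaved fraction = 1 − (treated intensity / untreated intensity). Expected recoveries rest on model oligonucleotides, so we will measure ours separately.

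**Comparison.** We will compare detection at matched depth, only between libraries of similar complexity.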